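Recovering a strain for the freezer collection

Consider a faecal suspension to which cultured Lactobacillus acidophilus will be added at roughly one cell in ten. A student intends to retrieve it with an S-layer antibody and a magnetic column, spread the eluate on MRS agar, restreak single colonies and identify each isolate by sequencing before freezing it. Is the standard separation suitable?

Yes. Other live species do accompany L. acidophilus through this separation, despite the antibody's selectivity, and that matters when the eluate is analysed as a whole. In that case, 15 minutes in 0.25% (w/v) trypsin-EDTA at 37 °C, between bead binding and the column, reduces the carry-over. Here, however, every stock will come from a restreaked, identified colony, so unwanted species are discarded however they reached the plate. The column need only enrich the target. Run the ordinary separation, restreak, and freeze the confirmed isolates.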